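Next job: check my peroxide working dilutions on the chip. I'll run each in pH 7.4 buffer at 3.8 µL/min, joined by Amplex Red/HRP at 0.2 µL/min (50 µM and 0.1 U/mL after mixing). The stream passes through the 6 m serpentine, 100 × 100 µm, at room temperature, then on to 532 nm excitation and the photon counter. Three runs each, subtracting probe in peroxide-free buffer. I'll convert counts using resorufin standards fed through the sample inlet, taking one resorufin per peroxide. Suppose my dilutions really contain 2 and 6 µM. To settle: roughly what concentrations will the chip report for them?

I'll start with how long the reaction gets. A channel 6 m long and 100 × 100 µm in section holds 60 µL, so at a combined 4 µL/min the residence time is 15 minutes. Small molecules diffuse across that width in roughly ten seconds, and HRP in a minute or two, which leaves most of the channel for mixed reaction.

Could conversion still be incomplete, making me read low? I estimate that 0.1 U/mL HRP is roughly 10 nM enzyme. It reacts with peroxide at around 10⁷ per molar per second, giving a timescale of about ten seconds if that step limits. Probe oxidation may slow turnover, but losing even 10% of the signal would require an overall half-time of about four and a half minutes. With 50 µM probe at pH 7.4, I'd expect something nearer a minute or less, so any shortfall should be small.

I also wonder whether one resorufin per peroxide holds, since HRP can oxidise resorufin further. That matters when peroxide approaches or exceeds the probe concentration. Here I have at least an eightfold excess of probe, and clean buffer should offer little to compete with it. The blank takes care of background probe oxidation.

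Then there's dilution at the junction, which takes my samples to 1.9 and 5.7 µM. The resorufin standards enter through the same inlet and undergo the same 5% dilution, so it cancels when I use their inlet concentrations. In the same buffer, they also share the samples' pH, wall contact and optics.

I expect the chip to report about 2 and 6 µM, perhaps a few percent low, with no correction needed for dilution or incubation time.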